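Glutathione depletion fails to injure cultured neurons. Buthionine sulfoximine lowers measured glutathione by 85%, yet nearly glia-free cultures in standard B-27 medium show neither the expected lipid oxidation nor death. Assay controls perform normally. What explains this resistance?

The medium is the likeliest explanation. Standard B-27 contains vitamin E, vitamin E acetate, catalase, superoxide dismutase and glutathione. Vitamin E in particular stops lipid peroxidation from propagating, so neurons can tolerate losing much of their glutathione-dependent protection.

To test this, grow the cultures normally, then wash them into B-27 with or without antioxidants, each with or without your current BSO dose. Measure C11-BODIPY oxidation at roughly 8 and 24 hours, and death at 24 to 72 hours. Include antioxidant-free BSO wells with 1 µM ferrostatin-1 or about 10 µM alpha-tocopherol. Injury that appears on withdrawal and is rescued by both points to ferroptosis masked by the medium. Vitamin E lingers in membranes, so allow a few days of withdrawal if needed. Give every group identical medium changes, and watch the wells without BSO, since withdrawal alone can injure nearly pure neurons.

If they still resist, the remaining 15% of glutathione may be enough. GPX4 can keep working at low concentrations, and the mitochondrial pool depletes more slowly than a whole-cell measurement suggests. Extend BSO by a day or two, or lower cystine. Also try inhibiting GPX4 directly with RSL3, titrated from about 0.03 to 3 µM. Ferrostatin-sensitive death with RSL3 but not BSO suggests that residual glutathione was sustaining GPX4.

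Resistance to RSL3 as well would suggest either too little oxidizable substrate or a parallel defense. Neurons rely partly on astrocytes for long-chain polyunsaturated fatty acids, and glia can also supply the oxidants that make depletion lethal. Adding around 10 µM arachidonic acid or a low dose of iron, each with its own control, tests the first possibility. Inhibiting FSP1 tests the main parallel pathway, but check that the inhibitor works in your species, since iFSP1 is selective for the human protein.

If antioxidant withdrawal proves too toxic by itself, titrate tocopherol back to the lowest concentration that keeps untreated neurons healthy, and run BSO against that background.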